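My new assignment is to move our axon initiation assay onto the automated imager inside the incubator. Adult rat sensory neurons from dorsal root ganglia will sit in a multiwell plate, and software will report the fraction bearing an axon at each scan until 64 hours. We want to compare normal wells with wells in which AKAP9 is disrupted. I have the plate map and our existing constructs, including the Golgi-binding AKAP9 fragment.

Most people would reach for the fragment, since it displaces AKAP9 by 24 hours. However, expressing it erodes viability, which an incubator imager will not fix, and the software would count dying cells as axonless. I will keep it for readouts at about 24–36 hours. For this plate, I will nucleofect BFP-marked Cas9 targeting AKAP9 before seeding, which should lower the protein by 48 hours and block initiation through the last scan. Depletion evidence is sparse, so I will stain spare wells, then score living, marked cells and compare survival with non-targeting wells.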